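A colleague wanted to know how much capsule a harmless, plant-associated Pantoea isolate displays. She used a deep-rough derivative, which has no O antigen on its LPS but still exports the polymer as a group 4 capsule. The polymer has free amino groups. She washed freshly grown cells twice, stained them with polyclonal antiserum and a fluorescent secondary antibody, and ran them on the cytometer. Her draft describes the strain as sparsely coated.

That description is premature, because loose capsule can leave live cells during handling, making staining faint and erratic. She should pellet once, gently, and agitate the unwashed cells overnight at room temperature in PBS with 0.5% formalin. Only then should she wash and stain. The amino groups might seem a reason to avoid aldehydes, but polyclonal binding can survive, and those groups probably let formaldehyde anchor the coat. The evidence comes from one polymer, so she should stain split cultures both ways, confirming that polymer-negative cells and preimmune serum remain negative.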